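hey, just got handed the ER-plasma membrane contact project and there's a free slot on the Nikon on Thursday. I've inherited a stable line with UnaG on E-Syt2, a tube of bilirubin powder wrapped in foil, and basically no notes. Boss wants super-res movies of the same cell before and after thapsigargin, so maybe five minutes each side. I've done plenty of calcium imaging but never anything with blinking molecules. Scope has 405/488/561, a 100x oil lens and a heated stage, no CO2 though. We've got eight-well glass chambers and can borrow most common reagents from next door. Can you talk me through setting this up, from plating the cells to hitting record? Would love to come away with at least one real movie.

UnaG blinks as 488 light destroys bound bilirubin and fresh bilirubin replaces it, so skip 405. Use TIRF with an oxygen scavenger, which gives more photons per blink and limits light damage.

Plate Tuesday on #1.5 glass for 60% confluence. Dissolve bilirubin in DMSO at 1 mM (0.58 mg/mL) and freeze aliquots in foil. On Thursday, rinse and add 300 µL of serum-free, phenol-red-free DMEM with 2% glucose and 75 mM HEPES (pH 8), freshly supplemented with 560 µg/mL glucose oxidase, 400 µg/mL catalase and 0.3 µM bilirubin.

At 37 °C with focus lock, start around 300 W/cm² and 20 ms frames. Practise on a spare well, lowering bilirubin if blinks overlap. Record ten seconds each minute, or continuously if organelles keep moving, adding 300 µL of 2 µM thapsigargin in the same buffer halfway. Reconstruct in ThunderSTORM.

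Low oxygen may alter calcium responses, so check yours in this buffer. Run a DMSO control, and take an ordinary low-power TIRF movie as insurance.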